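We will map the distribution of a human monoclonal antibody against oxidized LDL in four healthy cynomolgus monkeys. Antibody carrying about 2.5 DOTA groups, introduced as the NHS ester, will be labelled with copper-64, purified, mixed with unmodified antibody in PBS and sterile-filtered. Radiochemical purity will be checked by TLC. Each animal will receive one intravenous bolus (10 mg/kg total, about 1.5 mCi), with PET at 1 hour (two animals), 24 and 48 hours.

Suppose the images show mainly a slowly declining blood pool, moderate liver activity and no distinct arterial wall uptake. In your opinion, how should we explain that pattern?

If my reading of these images proved wrong despite clean TLC, I would look first at binding, because TLC shows that copper is attached without showing that the antibody still recognises its target. An NHS ester could modify a binding-site lysine. But 2.5 DOTA groups spread over dozens of lysines is light labelling, unlikely to disable most molecules. A binding assay would confirm that, and healthy arteries should look blank either way.

Next I would wonder whether the unlabelled antibody blocked uptake. At 10 mg/kg, initial plasma levels are roughly 250 µg/mL, enough to compete for scarce sites. That could matter in animals with plaque, but healthy monkeys should have little arterial oxidized LDL to block, and any thin wall signal would be swamped by adjacent blood.

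Finally, copper can leave DOTA in vivo and accumulate in the liver, which a pre-injection check cannot see. It probably contributes somewhat, but extensive loss would give a rapidly fading blood pool and a dominant liver, unlike this pattern.

I would therefore explain the images as ordinary IgG distribution in animals without a substantial target deposit. Large size and FcRn recycling keep the antibody circulating, so the decay-corrected blood signal falls slowly. Liver activity reflects its blood content, normal catabolism and some retained copper. The absent wall signal is expected without atherosclerosis, and says little about plaque targeting, which would need diseased animals and probably a longer-lived label such as zirconium-89.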